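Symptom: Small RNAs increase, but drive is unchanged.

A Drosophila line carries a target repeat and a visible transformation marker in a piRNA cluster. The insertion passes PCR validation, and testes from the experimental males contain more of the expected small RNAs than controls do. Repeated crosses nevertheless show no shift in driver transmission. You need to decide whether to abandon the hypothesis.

Possible cause: The marker's strong promoter may be interfering with the cluster, perhaps by altering transcript production or routing. The resulting RNAs could register as overexpressed while being inactive, which further reads or crosses cannot rule out. Markers need not always do this. The evidence is limited to one construct at one cluster and may not apply to euchromatic transgenes.

Main remedy: Excise the marker and assay again. For a loxP-flanked marker, introduce Cre, select chromosomes lacking the marker, and outcross Cre. For any other design, edit the marker out or remake the allele. Check by PCR that the marker is missing and the repeat is still in place.

Complete the retest as follows.

1. Run the marker-free allele against its marked precursor and the parental chromosome, with backgrounds matched. Profile small RNAs in all three, including those of the host cluster. A marker-free empty insertion helps separate reduced cluster output from an effect of the repeat.

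2. Count driver (D) and non-driver (N) progeny from no fewer than ten males of each genotype. Calculate D/(D + wN) per male. Here w is the driver to non-driver progeny ratio from heterozygous females, which captures viability without sperm killing.

3. Elevate the RNAs independently at the endogenous locus. For a complex satellite, try Kipferl knockout, but treat it as corroboration only when replicated sequencing confirms higher small RNA levels in testes of the tested genotype. That rise is not established, and the knockout disturbs other repeats, so it never suffices alone.

4. Repeat with several driver haplotypes. Determine which deplete the RNAs relative to a non-driver matched for repeat copy number, since the others may be indifferent to added RNAs.

Interpretation: An effect confined to the marker-free allele, with agreement from the endogenous manipulation, indicates probable masking. If that allele overexpresses the RNAs without effect, reject the hypothesis only for the dose and haplotype examined.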